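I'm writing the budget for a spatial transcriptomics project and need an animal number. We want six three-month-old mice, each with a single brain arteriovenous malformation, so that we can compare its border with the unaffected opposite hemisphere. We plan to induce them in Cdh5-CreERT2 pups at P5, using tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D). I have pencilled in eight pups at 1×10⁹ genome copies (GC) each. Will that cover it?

Lower the dose to about 3×10⁷ GC and budget for at least 27 Cre-positive pups, plus a pilot and controls. Your pencilled dose looks small beside gene-delivery doses, but rare initiating events are enough to make malformations. It would produce around sixty per brain, cost you animals and leave no unaffected hemisphere.

The mean count is roughly dose/(1.6×10⁷ GC). With a Poisson mean of 1.9, about 28% of brains have exactly one lesion. Assuming 80% survival, 6/(0.80 × 0.28) rounds up to 27, to which you should add a margin.

This dose relationship is only loosely established. Pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, and update the budget from counts and survival at three months.

Dilute serially to 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. Inject 10 µL retro-orbitally under anaesthesia at P5, with 100 µg subcutaneous tamoxifen in corn oil. Controls should be Cre-positive and receive empty vector and tamoxifen. Survey each whole brain before calling a hemisphere unaffected, since lesions may measure only 300–500 µm.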